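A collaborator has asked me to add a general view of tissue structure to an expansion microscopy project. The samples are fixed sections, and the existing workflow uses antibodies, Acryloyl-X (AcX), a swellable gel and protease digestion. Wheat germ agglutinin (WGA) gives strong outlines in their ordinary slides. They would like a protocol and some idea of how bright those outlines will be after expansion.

Brightness depends first on how much label stays. Volume-averaged intensity will be the starting intensity times R/E³, with R the retained fraction and E the linear expansion. Antibodies keep roughly half their signal, but WGA offers AcX few lysines and apparently much of it is never anchored. Strong outlines on a slide therefore tell me little.

My protocol will hand the pattern to a molecule that polymerizes into the gel. It needs three reagents: biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore. I will mark all amounts as suggestions awaiting validation.

First, I permeabilize lightly, leave the sections in the lectin at 5–20 µg/mL for a night or more, and wash well. Second, I give them the streptavidin at 10–20 µg/mL overnight and wash again. The order is essential, because its acrylamide groups must be present when the gel forms. After that, losing WGA no longer erases the pattern. I exclude free biotin to keep the remaining sites open.

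Third, I use AcX for tissue proteins and antibodies, then gel and digest. Fourth, I remove the protease and soak the gel overnight in the fluorophore at 1 µM, late enough to spare it the polymerization chemistry. Finally, I wash and expand.

Not every lab sees the same benefit, and I have no reliable number for the loss. I will check with a neighboring section carrying fluorescent WGA, measuring R as the after-to-before ratio of background-subtracted signal summed over one anatomical volume at matched settings. Another section without lectin will show endogenous biotin and stray binding.

I will quote exposures only after imaging these trial gels. If signal fades toward the center, I will section thinner or stain longer. If it is weak everywhere, I will test a briefer digestion. My collaborator should expect some reduction in labeling density, with the finest processes probably beyond reach.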